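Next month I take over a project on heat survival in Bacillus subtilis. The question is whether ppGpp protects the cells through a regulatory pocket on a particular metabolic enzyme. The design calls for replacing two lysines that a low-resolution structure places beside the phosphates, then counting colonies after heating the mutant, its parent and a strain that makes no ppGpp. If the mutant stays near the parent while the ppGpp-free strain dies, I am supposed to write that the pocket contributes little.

I cannot write that sentence from colony counts alone. It assumes that losing two lysines stops binding, and a blurry structure is poor support for that.

I remember how Site 1 of E. coli RNA polymerase behaves. Its established allele leaves cells fairly tolerant of DNA damage, while β′ K615A I619A D622A Q623A, with ω untouched, makes them almost as vulnerable as cells without ppGpp. Whether leftover binding or altered elongation speed lies behind the gap, the mild allele alone gives the wrong impression, and I need the same check on mine.

First I will purify both forms of the enzyme and confirm that the mutant is folded and active. Next I will titrate each against radiolabeled ppGpp and spot onto nitrocellulose. Unless wild type saturates, a blank mutant signal could conceal weak binding, so I will also test whether ppGpp still changes activity. If the mutant binds or responds, the residues around the guanine are my next candidates.

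I am moving the protein work ahead of the heat experiment.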